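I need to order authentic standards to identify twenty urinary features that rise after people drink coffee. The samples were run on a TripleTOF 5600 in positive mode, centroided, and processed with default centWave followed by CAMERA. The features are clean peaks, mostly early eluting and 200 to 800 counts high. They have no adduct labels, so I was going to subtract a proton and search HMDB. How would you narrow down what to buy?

Peak heights of 200 to 800 put any tenfold weaker adduct below 100, and centWave's default prefilter discards traces without three scans at that level. Your features may therefore have partners that CAMERA never saw. It needs those partners to establish a mass, and assuming protonation could mean buying the wrong compounds.

List the co-eluting companions of several known urine metabolites from raw spectra, including weak and early ones. Reprocess with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, using your own peak widths. Accept stricter thresholds only if those companions remain. Apply `groupFWHM`, and loosen or omit `groupCorr` wherever it divides known pairs. The gain varies between datasets, so check that more known masses come out right than before.

Now revisit your twenty features, overlaying each with its proposed partners and checking mass errors. Buy first for masses supported by two or more ions, and keep the remainder as tentative [M+H]+ candidates.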